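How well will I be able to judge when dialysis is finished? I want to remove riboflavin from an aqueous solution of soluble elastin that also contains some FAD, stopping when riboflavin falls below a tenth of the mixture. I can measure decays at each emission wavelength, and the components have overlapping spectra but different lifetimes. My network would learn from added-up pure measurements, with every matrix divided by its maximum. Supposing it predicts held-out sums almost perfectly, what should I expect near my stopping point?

When lifetimes differ, decay shapes alone can carry enough information to give the fractions. Your normalization also preserves the intensity pattern across wavelengths, which probably misleads such networks. Despite excellent synthetic scores, real fractions can be off by about ten percentage points, and a minor component can all but vanish. You could therefore stop dialysis too early.

Sum your concentration-normalized references first. Then discard channels that are dim in your data and divide every remaining decay by its own peak. Retrain, and process the dialysis samples identically. Errors can drop to about one point, although that is known only for aqueous, elastin-rich mixtures of these three compounds on one spectrometer.

Prepare three to five known mixtures, with riboflavin on either side of your threshold and one dominated by a flavin. Compare both normalizations, each with and without dim channels, and confirm the winner on a fresh mixture. Unless your original scaling recovers that whole range, use the corrected network, and trust a stopping point only once it reads those standards correctly.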